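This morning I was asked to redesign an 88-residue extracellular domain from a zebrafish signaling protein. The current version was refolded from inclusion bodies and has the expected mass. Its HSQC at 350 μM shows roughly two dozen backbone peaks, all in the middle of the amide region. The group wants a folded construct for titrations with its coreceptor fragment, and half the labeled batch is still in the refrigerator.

I should remeasure the leftover protein near 20 μM, stepping CHAPS up to about 10 mM, before cloning anything. Aggregation could be broadening a folded core beyond detection and leaving only loose segments visible. I'll need many more scans, with pH and temperature unchanged. If numerous dispersed peaks appear, the construct stays. Precedent is sparse, so I'll also run a sizing column. CHAPS might mask the interaction, so I'll add unlabeled domain to labeled coreceptor without detergent and follow intensity losses and shifts against a nonbinding control.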